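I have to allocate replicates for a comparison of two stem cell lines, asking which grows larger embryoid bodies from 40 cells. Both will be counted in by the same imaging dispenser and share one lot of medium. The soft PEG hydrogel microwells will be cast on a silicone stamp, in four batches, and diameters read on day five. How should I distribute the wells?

Medium variation is the customary worry with stem cells, but a single lot removes it.

My replicates are equivalent only if separately molded surfaces pass on equal shares of what they receive. Peeling can scar a gel, and scars can physically catch objects that would never adhere. A badly released batch could thus start its bodies well below 40. If one line had that batch to itself, I might call it a slow grower, and extra wells would only make me more confident.

In agarose, demolding can leave roughly 10–50% of cells on the walls, most for days, and polishing or coating the mold barely helps. That estimate is shaky, and I don't know that PEG behaves alike. Still, 40 is a maximum until I look.

I'll split every batch equally between the lines, and reserve several wells per line per batch for labeled cells. Full-depth imaging at a fixed starting time should reveal any stragglers, which I'll subtract from the delivered count. If there are essentially none, 40 stands. Otherwise I'll compare the lines within batches, and report each measured starting number with its standard deviation and well count.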